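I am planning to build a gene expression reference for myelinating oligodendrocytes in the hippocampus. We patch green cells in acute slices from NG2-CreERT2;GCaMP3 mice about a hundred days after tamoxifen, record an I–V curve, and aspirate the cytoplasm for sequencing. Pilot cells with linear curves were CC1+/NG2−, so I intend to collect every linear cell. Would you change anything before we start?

Native GCaMP3 fluorescence weakens as these cells mature, so those you can see are probably still differentiating, even after a hundred days. Linear curves and CC1+/NG2− staining cannot distinguish them from myelinating cells. Label such samples "differentiating (putatively premyelinating), selected by live fluorescence." For your reference, use a reporter verified to stay bright, and confirm that biocytin fills connect to sheaths containing myelin basic protein. Evidence for the dimming is only qualitative, so first see whether anti-GFP reveals otherwise invisible myelinating cells in fixed hippocampus.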